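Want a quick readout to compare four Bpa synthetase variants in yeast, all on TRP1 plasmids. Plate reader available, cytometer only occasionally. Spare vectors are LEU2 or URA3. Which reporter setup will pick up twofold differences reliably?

I'd use a dual fluorescent reporter on a URA3 centromeric plasmid, with a constitutive promoter such as TEF1 driving a red protein, a linker containing one TAG, and then superfolder GFP. Green divided by red corrects for cell number and reporter expression, which makes twofold differences measurable. Build a matching control with a sense codon in place of TAG. The Van Deventer lab has published yeast reporters of this kind that are worth requesting, though check their markers and promoters. If you end up using LEU2, look just upstream of the marker for a leucine tRNA gene and delete it if present, sparing the LEU2 promoter. It can reduce Bpa incorporation on multicopy pESC-LEU, though its effect at low copy is unknown.

Keep the backbone, promoter and tRNA cassette identical across your four synthetases, or you'll be comparing expression as well. Take four to six independent transformants of each, since variation between colonies is likely to be your main noise. Grow them in medium lacking tryptophan and uracil, dilute to an OD600 of 0.1 with and without 1 mM Bpa, and read after about 16 hours at 30 °C. Adding a 0.2 mM condition can separate variants that look alike at the higher concentration.

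Wash the cells into PBS, because the medium fluoresces in the green, and read at matched density in black plates with fixed gains. Subtract the signal of cells carrying empty vectors from both channels, then divide each green/red ratio by that of the sense control. Report the values with and without Bpa separately, as a bright variant may simply be inserting natural amino acids. If your strain is ade2, add extra adenine to suppress its fluorescent pigment.

Run a pilot first, comparing one working variant with the same culture mixed 1:1 with nonfluorescent cells. If the green signal clearly halves and stays at least threefold above background, the reader is adequate. Otherwise, switch to an amber dual luciferase reporter if you can read luminescence, or amber lacZ with ONPG if you can't. Both cost a lysis step but are more sensitive. Save the cytometer for confirming the top two, where it will also reveal any nonexpressing subpopulation.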